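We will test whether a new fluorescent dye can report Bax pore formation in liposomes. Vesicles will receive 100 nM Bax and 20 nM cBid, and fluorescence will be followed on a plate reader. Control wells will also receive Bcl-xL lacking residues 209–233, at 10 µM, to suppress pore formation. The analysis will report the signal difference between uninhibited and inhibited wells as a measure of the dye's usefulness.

Deleting the Bcl-xL anchor causes false negatives at lower doses, namely up to 500 nM in liposomes and at 1 µM on IP3R1, so questions about native potency require full-length protein. Here it serves only as a blocker at 10 µM, a concentration at which the anchorless form inhibits Bax-driven release.

We will subtract the liposome-only background, normalize to wells without Bcl-xL, and report the difference with its variation across replicates. The truncated protein will be used as planned.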